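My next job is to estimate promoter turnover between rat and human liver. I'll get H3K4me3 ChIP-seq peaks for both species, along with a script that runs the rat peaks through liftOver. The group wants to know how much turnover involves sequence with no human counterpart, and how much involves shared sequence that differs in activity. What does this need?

That split depends on what I call non-alignable. Pairwise chains and multispecies alignments can miss different peaks, so liftOver alone could inflate my first category. I'll run it at minMatch 0.1, query the same peaks against Ensembl EPO on matching assemblies, and require both to fail. Placements from only one source aren't necessarily right, so I'll check their flanking genes and tighten the cutoff if gene order breaks. Placed promoters lacking a human peak will count as activity differences, and only double failures will count as lacking alignable sequence.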